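A microbiologist would naturally assume that a mutant protein no longer released by mycobacteria is missing from their surface extracts too. Yet damaging its secretion motif can empty the medium and leave the extract's signal intact. The reason is unsettled, though partner proteins may provide targeting information of their own.

Enzymologists meet a similar surprise when E. coli grows on a biotin-synthesis enzyme stripped of its catalytic serine. Here the explanation is known: plentiful enzyme with feeble activity satisfies a tiny need for the vitamin. In each case, a small disabling change is mistaken for total loss.

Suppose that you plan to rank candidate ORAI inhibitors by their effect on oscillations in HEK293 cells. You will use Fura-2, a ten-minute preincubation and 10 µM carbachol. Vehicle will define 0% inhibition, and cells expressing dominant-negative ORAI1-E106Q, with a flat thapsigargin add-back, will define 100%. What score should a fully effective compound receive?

This scale is anchored to an altered component whose failure was judged by another test. Processes differ in how much activity they need, so one can vanish while another continues. The add-back resembles the empty culture medium, while spiking resembles growth on scant biotin, probably being maintained by influx beneath the dye's detection limit. Your floor will sit too high. Expect a complete blocker to score above 100%, inviting rejection as nonspecific, while a partial blocker may look perfect. Lowering expression, which exposes the enzyme's defect, is no cure here, because this mutant is itself the inhibitor.

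Pore mutants can erase the add-back response yet spare oscillations. E106Q largely stops them in HSG salivary cells but only partly in HEK293, so set the scale within the oscillation assay:

1. Record vehicle, mutant and ORAI triple-knockout cells in parallel in 2 mM calcium, checking that most controls oscillate.
2. Apply 5 µM Gd3+ to the mutants. Further inhibition points to residual entry.
3. Score spike frequency as well as oscillating, plateau and nonresponding fractions, since reduced entry can turn plateaus into oscillations.
4. Define 100% inhibition with the knockout or Gd3+-treated cells.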